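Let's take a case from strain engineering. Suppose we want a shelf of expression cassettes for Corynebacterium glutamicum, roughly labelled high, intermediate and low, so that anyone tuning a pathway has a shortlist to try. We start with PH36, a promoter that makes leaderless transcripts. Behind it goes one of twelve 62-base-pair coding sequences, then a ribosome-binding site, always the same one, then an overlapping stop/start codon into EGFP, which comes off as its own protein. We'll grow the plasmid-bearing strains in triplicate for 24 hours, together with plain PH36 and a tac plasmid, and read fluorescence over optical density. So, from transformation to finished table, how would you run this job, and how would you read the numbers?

These are bicistronic cassettes. Ribosomes start at the leaderless 5′ end, translate the short first cistron and open the RNA around the second ribosome-binding site. Changing the first cistron varies ribosome traffic and transcript stability, while the EGFP protein stays identical, so fluorescence is a fair measure of its abundance.

The main question is whether the ranking would be peculiar to EGFP. A downstream gene can pair with upstream sequence and alter initiation or decay. However, ribosomes crossing the junction disrupt that pairing, which makes this architecture relatively portable. Gene-specific effects may swap neighbours, but they would have to routinely turn high cassettes into low ones to spoil a three-class shortlist. That is unlikely if the set spans several-fold or more.

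To run the job, sequence each cassette in the same backbone, electroporate into one host strain, recover and select at 30 °C. Include plain PH36, tac and an empty vector for autofluorescence. Start precultures from three verified colonies per construct, inoculate the same selective medium at equal OD, and grow for 24 hours with good aeration, adding IPTG to the tac strain if its plasmid carries lacI. Wash and dilute the cells in buffer so that both readings are linear, then measure OD600 and fluorescence at about 488 nm excitation and 510 to 520 nm emission, using one gain. Subtract buffer blanks, divide fluorescence by OD, and subtract the empty-vector value.

The finished table should list each cassette's sequence, final OD, mean corrected fluorescence per OD with its spread, fold change against PH36 and tac, and class. Set the high, intermediate and low boundaries at natural gaps, treat overlapping neighbours as ties, and flag poor growers. The numbers represent relative protein accumulation at 24 hours in that medium, and provide a sound shortlist from which a pathway builder can try one or two cassettes per class.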